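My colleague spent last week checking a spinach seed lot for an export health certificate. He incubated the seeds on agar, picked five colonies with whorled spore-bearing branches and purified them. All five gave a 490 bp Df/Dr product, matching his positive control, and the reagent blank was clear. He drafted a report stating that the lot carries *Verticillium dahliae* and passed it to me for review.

Sequence ITS from all five cultures with ITS1/ITS4 before signing, and mark the finding presumptive meanwhile. The lookalike *Gibellulopsis nigrescens* can yield that same product, as can *V. isaacii* and some *V. longisporum*, and neither control would expose this. Place the reads in a bootstrapped tree of authenticated *Verticillium* and *G. nigrescens* sequences. Keep the name only for cultures that fall with *V. dahliae* and test negative for *V. longisporum* in a controlled A1f/A1r PCR. The error rate is uncertain, so also try his assay on known *G. nigrescens*.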